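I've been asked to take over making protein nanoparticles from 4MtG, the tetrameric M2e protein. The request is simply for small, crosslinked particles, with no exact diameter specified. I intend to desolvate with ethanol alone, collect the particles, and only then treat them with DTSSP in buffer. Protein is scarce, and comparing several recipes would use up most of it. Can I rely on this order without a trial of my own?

Yes, I can, because this is the very protein and crosslinker for which the behavior is known. Adding DTSSP early sounds like a way to freeze a small size, but 4MtG particles get larger as more is present during desolvation, and they form smaller without it. Fixing them afterward is workable, and I don't need it to be the best possible recipe. I'll pellet the particles, sonicate them into buffered saline, stir with 5 mM DTSSP for an hour at 4 °C, quench with Tris and wash. The protein can all go into the real batch.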